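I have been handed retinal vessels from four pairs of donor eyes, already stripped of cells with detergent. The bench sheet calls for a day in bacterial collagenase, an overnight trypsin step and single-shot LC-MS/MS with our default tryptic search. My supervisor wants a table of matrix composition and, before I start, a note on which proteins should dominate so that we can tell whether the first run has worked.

Each peak area will come from peptides that survive preparation and match the search. Collagenase fragments of the helix won't match, which tempts me to rank collagen IV below nidogen. But its NC1 domains resist that enzyme and remain available to trypsin. A few intense peptides could carry the protein, though I should treat that mechanism as unconfirmed.

So my note will put collagen IV among the leaders, at around a sixth of matrix area. Laminins may be somewhat higher, and nidogen 1 should contribute only a few percent. These are loosely established signal shares, which my own runs must confirm.

Above all, I must carry the whole digest forward. Each pair's membranes get 150 µL PBS plus 50 µL collagenase at 1,000 U/mL for 24 hours at 37°C, followed by reduction, alkylation and trypsin. Once centrifugation and microscopy show no residue, I'll desalt and inject 2 µg three times.

I'll express each chain and family as a percentage of summed matrix area, leaving cellular proteins out. I want α1 near twice α2. Feeble collagen IV would send me back to check dissolution and the NC1 peaks.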